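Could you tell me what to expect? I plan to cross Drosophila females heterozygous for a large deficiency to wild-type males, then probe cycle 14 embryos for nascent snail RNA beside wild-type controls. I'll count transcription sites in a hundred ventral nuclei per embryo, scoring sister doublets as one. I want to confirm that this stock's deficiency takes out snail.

Your deficiency changes many genes at once, and with so broad an alteration, side effects can be mistaken for the intended one. Protein chemists meet this when removing phosphorylation sites also weakens nearby binding, making phosphate seem too important. In your cross, the mothers' genotype can raise embryonic snail expression, probably through changes in the egg, and that would make partial dosage compensation look complete.

To mislead you, though, it needs a conclusion that rests on the amount of RNA. You are counting loci. An altered egg may brighten a site, but it cannot produce one on a chromosome that lacks the gene.

Go ahead with the cross as written. If snail is deleted, about half the embryos should show at most one site per nucleus, while their siblings and the controls show two in many nuclei.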